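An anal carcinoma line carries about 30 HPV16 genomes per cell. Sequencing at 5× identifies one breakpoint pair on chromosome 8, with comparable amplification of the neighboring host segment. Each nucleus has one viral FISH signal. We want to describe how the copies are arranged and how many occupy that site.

Viral depth measures T = A + V, the alternating plus virus-only copies. Alternating junctions multiply with A, but a virus-only array always has two, so shallow sequencing can miss it. Neither one focus nor approximately matching depths establishes V = 0.

Cutting once per genome turns A into junction fragments and V into 7.9 kb fragments. On a virus-probed Southern blot, the junction signal fraction f therefore gives A ≈ fT. Exclude episomes with a noncutter, then verify both arrangements by virus-and-flank fiber-FISH, including flankless fibers.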